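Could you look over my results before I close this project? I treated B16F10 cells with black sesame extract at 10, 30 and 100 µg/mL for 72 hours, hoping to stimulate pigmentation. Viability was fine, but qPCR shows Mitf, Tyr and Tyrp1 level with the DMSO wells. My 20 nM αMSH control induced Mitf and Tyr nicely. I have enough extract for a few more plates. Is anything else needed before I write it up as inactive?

Yes, spend that extract on a run with a trace of αMSH. Your cultures lack the signals that keratinocytes provide in skin, so anything that amplifies those signals had nothing to work on. Your control cannot reveal this, because it brings its own stimulus.

First titrate αMSH from 0.02 to 20 nM. Take the highest dose that leaves transcripts, tyrosinase activity and melanin at baseline, probably near 0.2 nM. Full stimulation could hide the effect.

Then run vehicle, this priming dose, your positive control, and all three sesame doses with and without priming. Match the DMSO, add the treatments together in phenol red-free medium, and harvest at 72 hours.

Calculate 2^(−ΔΔCt) for primed sesame against priming alone, and test the extract-by-αMSH interaction by two-way ANOVA on ΔCt. If sesame works only when primed, call it a potentiator and confirm with tyrosinase and melanin assays. Keratinocyte co-culture is another route, though possibly less sensitive.

The evidence is too thin to predict your odds. For now, write "no induction alone, potentiation untested".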